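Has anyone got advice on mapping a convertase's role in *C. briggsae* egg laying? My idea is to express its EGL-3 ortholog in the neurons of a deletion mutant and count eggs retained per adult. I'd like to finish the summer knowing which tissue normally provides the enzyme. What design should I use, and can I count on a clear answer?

Put intestinal and muscle constructs beside your neuronal one, and treat all three as able to rescue. Verify each with a co-transcribed fluorescent reporter, then count eggs in two or three lines apiece against age-matched siblings without the transgene.

The concern comes from an insulin-dependent dauer assay in *C. elegans*, where EGL-3 aimed at any of those tissues gives some rescue despite its main substrates being neuronal. A lone success can therefore point to the wrong place. Findings vary among labs, and complete rescue from just one cell group is quite normal, so you have to see which applies to *C. briggsae* egg laying.

If neurons alone work, they are your candidate. If several constructs work, each is sufficient, by a route this comparison can't identify. Next, try knocking out the native gene in each candidate tissue, together with single-copy rescue.

Is that sure to work? No. It isn't established even for the dauer assay, and one tissue may compensate for another. Spend the summer on the three-tissue comparison, and hold any claim about the normal source until a knockout backs it.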